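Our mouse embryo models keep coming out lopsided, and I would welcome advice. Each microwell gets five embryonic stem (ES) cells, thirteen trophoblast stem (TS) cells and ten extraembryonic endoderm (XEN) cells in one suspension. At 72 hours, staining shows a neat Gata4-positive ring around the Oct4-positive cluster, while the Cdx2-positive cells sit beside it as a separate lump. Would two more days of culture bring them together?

XEN cells bind ES more strongly than TS cells do, so TS gets its chance mainly while XEN is too sparse to cover the cluster. Your ten probably closed that opening, and extra days are unlikely to reopen it because sorting mostly finishes within 24 hours.

Reseed with four, five, seven and ten XEN cells, changing nothing else. Expect partial coats on day 1 at the lower doses. Keep the dose giving ES–TS contact inside one shared layer on day 3. Experience elsewhere is mixed, so verify the improvement against your ten-cell wells.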